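A cleanup can carry off the very evidence that a later test is looking for. When fluorinated pollutants from milk are captured on amine-coated magnetic particles, an acetone wash intended for fat can strip off most of them, probably because they are held partly by hydrophobic attraction. Testing only the next fraction gives false reassurance.

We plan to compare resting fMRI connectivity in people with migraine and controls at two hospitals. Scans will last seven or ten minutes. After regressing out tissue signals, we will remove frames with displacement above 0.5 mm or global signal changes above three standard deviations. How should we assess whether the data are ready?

Quality will be judged after selective removal, when the remainder may conceal how poor a sample was.

- The acetone wash corresponds to scrubbing.
- The lost pollutants correspond to the worst frames.
- The reassuring fraction corresponds to mean displacement over retained frames.

A motion check alone could therefore let unequal data loss pass for a migraine effect. The chemist can analyse the wash, but here we count what went.

Within each hospital, correlate every connection with mean displacement, scrubbed-frame count and proportion retained. Passing the first doesn't guarantee the others. Seek over 95% overlap with each permutation null. If any fails, reconsider denoising or exclusions, and recheck before comparing groups.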